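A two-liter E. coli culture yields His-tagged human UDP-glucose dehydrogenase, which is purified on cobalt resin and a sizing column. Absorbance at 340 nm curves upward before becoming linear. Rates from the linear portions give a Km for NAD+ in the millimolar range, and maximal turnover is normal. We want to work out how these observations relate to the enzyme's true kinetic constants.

**1. Begin in the cell.** E. coli makes UDP-4-keto-xylose, which resembles the feedback inhibitor UDP-xylose and stabilizes the inactive hexamer. It remains bound through high salt, dialysis and sizing, occupying roughly three quarters of the subunits.

**2. Follow it into the cuvette.** Substrates gradually shift the inhibited enzyme into its active state, so the trace accelerates. Abundant substrate overcomes the inhibition, which leaves maximal turnover nearly normal. Reaching half that rate takes extra substrate, roughly twofold for UDP-glucose and perhaps tenfold or more for NAD+. Fitting only the linear portions therefore still gives inflated constants.

**3. Remove the cause.** Bind the protein to cobalt resin. Wash to baseline with three buffers based on 50 mM Na/K phosphate, pH 7.8: one with 300 mM NaCl and 5 mM imidazole, one with 1 M NaCl, and one with 10% glycerol. Then release the nucleotide with **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**. Uracil absorbs near 260 nm, so continue until that peak has passed, budgeting about 20 column volumes. Glycerol complexes borate and acidifies it, so this buffer must contain none. Elute with phosphate plus 300 mM imidazole and dialyze.

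**4. Derive the occupancy.** The spectrum of imidazole-free enzyme, at about 7 mg/mL, is the sum of protein and ligand spectra. Record it, boil for one minute, cool and centrifuge. Only the ligand stays dissolved, so scanning the supernatant separates the two terms. Beer's law at 1 cm gives:

N = A262(supernatant) / 9,820

P = [A280(original) − A280(supernatant)] / 50,600

N/P is nucleotide per subunit. Extend the wash until it approaches zero.

**5. Test the prediction.** At pH 7.5 and 25 °C, 100 nM stripped enzyme with 5 mM NAD+ and 400 µM UDP-glucose should start without delay, ideally observed by stopped flow. Five minutes of preincubation with 1 µM UDP-xylose should bring the lag back.

Now refit fresh saturation curves with the Hill equation, since mild negative cooperativity for NAD+ persists.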